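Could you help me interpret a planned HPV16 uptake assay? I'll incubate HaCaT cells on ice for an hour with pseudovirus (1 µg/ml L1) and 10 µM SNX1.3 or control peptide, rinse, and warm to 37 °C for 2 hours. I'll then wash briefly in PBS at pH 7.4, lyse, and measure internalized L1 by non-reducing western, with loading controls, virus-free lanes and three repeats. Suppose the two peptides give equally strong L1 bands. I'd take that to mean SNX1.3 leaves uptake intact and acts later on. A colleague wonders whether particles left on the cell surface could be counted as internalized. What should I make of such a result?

I'll follow the L1 from the inoculum to the band. On ice, particles bind heparan sulfate on the cells and also the matrix that HaCaT cells deposit. The rinse removes free virus. On warming, some bound particles enter, but HPV16 uptake is slow and asynchronous, with a half-time of several hours or more. After two hours, I would expect much of the virus, probably most, still to be outside.

The next step has to remove that outside pool, and a brief PBS wash at pH 7.4 won't. Binding is stable at physiological salt and pH, which is why the virus survived the first rinse. Lysis then combines surface and internal L1, along with whatever matrix-bound material is extracted. A non-reducing gel doesn't cleanly separate them, because both can contain full-length, disulfide-linked L1. Loading controls and virus-free lanes can't reveal the mixture either.

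Is that enough to change the interpretation? Suppose, roughly, that a quarter of the bound virus enters control cells. They would contain 25 units inside and 75 outside. If SNX1.3 blocked entry completely, its cells would have none inside and 100 outside. Both lanes would show 100, with little time for degradation to create a difference. Even a total block could therefore look like normal uptake.

Your colleague is right. Equal bands would show similar amounts of cell-associated virus, and would not establish that uptake is intact or that SNX1.3 acts later. I would strip surface particles before lysis, using a brief alkaline wash at about pH 10.5 or protease treatment followed by pelleting and washing the cells. I would also include cells kept on ice throughout, with and without stripping. If stripping removes nearly all their L1, while warmed cells retain equal signals with both peptides, the conclusion that uptake is intact would be justified.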